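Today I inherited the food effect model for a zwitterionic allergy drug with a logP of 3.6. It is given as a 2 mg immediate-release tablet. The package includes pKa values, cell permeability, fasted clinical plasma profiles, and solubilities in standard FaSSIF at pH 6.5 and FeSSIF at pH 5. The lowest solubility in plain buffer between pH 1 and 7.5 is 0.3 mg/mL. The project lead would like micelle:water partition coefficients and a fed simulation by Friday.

I should fit the standard FaSSIF and FeSSIF values and run the model as usual. Extra media would earn their cost if this were a lipophilic zwitterion whose fasted absorption was limited by solubility. In that situation, oleic acid can roughly halve fasted micellar solubility, so media without it can overstate fasted exposure and understate the food effect.

Here, 2 mg in 250 mL is 0.008 mg/mL, and plain buffer holds nearly forty times that at the least favourable pH. The whole tablet's dose would dissolve in about 7 mL without any bile. A change in micelle composition has no solubility limit to tighten.

My steps are therefore routine.

1. I will confirm that the solubility records show excess solid, equilibration and final pH.
2. I will get the neutral and ionized aqueous solubilities, S0 and Si, from the buffer profile and pKa values.
3. I will fit their coefficients, Kn and Ki, using S = S0(1 + Kn·B/W) + Si(1 + Ki·B/W). The bile salt concentration B is 0.003 M for fasted medium and 0.015 M for fed medium, and W is 55.6 M.
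4. I will compare fitted and measured solubilities, looking for unit errors or a poor fasted residual.
5. I will enter the coefficients and permeability, simulate the fasted tablet, and check the result against the clinical profiles. If they disagree, permeability, first-pass loss and clearance are the places to look.
6. I will switch to fed physiology and report the ratios for AUC and peak concentration, together with the change in time to peak.

A meal could still delay the peak by slowing gastric emptying, which the ordinary fed simulation covers. My report will give one coefficient set and the dose-to-solubility calculation that justifies it. I need no new bench work before Friday.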